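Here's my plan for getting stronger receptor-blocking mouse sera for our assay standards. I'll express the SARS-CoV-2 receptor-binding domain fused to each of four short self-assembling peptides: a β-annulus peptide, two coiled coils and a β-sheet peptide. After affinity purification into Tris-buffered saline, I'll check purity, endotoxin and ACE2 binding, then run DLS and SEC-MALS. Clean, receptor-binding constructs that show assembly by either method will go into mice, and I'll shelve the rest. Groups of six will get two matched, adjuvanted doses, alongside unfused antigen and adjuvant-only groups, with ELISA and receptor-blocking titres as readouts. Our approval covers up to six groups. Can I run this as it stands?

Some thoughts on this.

Are the basic comparisons sound? I think so. Endotoxin testing addresses accidental stimulation, ACE2 binding checks folding, and unfused antigen gives the right baseline. Six mice per group should reveal large gains, which are what you need for standards.

What about the rule for shelving constructs? It assumes that assembly in buffer predicts performance in a mouse. Each fusion is roughly 30 to 40 kDa, so 0.1 to 1 mg/mL is about 3 to 30 micromolar. Is that enough to assemble? It may not be. Short peptides can need tens of micromolar or more, and yours carry a domain several times their size. A sizing column then dilutes the sample further, so weak oligomers may fall apart.

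Does DLS rescue them? Only sometimes. A dimer has a radius only about a quarter to a third larger than a monomer, so a mixture won't resolve. Meanwhile, scattering per particle rises roughly with the sixth power of diameter. A trace of aggregate could pass a construct while useful small oligomers go unnoticed.

Will the mouse see the same material? Probably not. Depending on the adjuvant, antigen can be concentrated on a surface or in a depot, favouring weak association. The peptide might also add helper T cell epitopes or change retention without assembling at all. So an apparently monomeric fusion could still raise better blocking titres. I can't predict which would, but I think the risk of discarding one is substantial.

What does the filter save? Four fusions plus two controls make six groups, which your approval already covers.

I would change that one rule, then run it. Immunise with every clean, low-endotoxin construct that binds ACE2, whether or not it shows assembly. Keep DLS and SEC-MALS as characterisation, and let blocking titres pick the winner.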